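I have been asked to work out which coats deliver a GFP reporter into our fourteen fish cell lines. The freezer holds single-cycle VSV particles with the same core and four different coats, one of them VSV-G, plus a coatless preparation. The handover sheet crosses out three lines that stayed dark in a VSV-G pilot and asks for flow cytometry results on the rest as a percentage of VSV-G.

Do those three deserve crossing out? To turn green, a cell must admit the particle and then support its core. The pilot cannot tell me which step failed, and another coat might enter very well.

So I will run all four coats on all fourteen lines, setting each line's threshold from replicate wells of dose-matched coatless particles. If any coat reproducibly clears it, the core works and the line stays. A test coat establishes that as well as VSV-G does. Lines that stay dark throughout I will mark unresolved, pending an independent entry assay.

The requested percentages must go too, since a line that admits VSV-G ten times less readily would look ten times better for everything else. I will convert each unsaturated positive fraction p to m = −ln(1 − p), subtract the background m, and divide by stock volume to get T. With equal cell numbers, my score is log10(T_line/T_reference), using the same stock on one fixed susceptible line. VSV-G gets its own column. Anything still undetected at 72 hours becomes an upper bound.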